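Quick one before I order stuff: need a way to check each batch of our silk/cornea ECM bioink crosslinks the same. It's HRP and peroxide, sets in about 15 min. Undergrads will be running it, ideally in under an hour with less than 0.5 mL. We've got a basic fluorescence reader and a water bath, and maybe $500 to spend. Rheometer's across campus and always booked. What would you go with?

I'd use a timed tube inversion test plus a kinetic dityrosine fluorescence read. Inversion tells you it sets on time, and fluorescence tells you the reaction went as far as usual. Together they take about 50 minutes and 450 µL.

For inversion, put 100 µL in each of two small tubes at 37 °C, start the timer on adding peroxide, and tilt every minute, then every 30 seconds as it thickens. Record when it no longer flows. Keep the tube type and mixing identical.

For fluorescence, use 50 µL per well in a black half-area 96-well plate, with three reacting wells and one without peroxide. Read at about 315 nm excitation and 410 nm emission every minute for 40 minutes, at fixed gain and temperature. Record the blank-subtracted final signal and the time to half of it. ECM adds its own background, so compare only like formulations. That background can fall early in the reaction, which the no-peroxide well misses. Cornea ECM may or may not do this, so run each new lot without silk, with your usual HRP and peroxide, and note any dip. If a low final signal could be explained by a deeper dip, don't fail the batch on that alone. Check that your reader reaches 315 nm before ordering, since many basic ones don't. A filter around 320 nm will do.

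Buy the plates, UV-transparent seals, fresh peroxide, and quinine sulfate as a day-to-day reader standard. That should fit your budget unless you need a filter. Freeze single-use HRP aliquots and dilute peroxide on the day, because ageing reagents easily masquerade as a bad batch.

Run three to five good batches to set your limits, starting with roughly 20% either side of the mean. Include one with half the peroxide to prove the test catches a failure, and have anything out of range repeated with fresh reagents.

If the reader can't do it, inversion alone is a reasonable routine check. If stiffness is what matters most, add compression of a small cast disc under a fixed weight, measured from a photo. Neither fluorescence nor setting time measures modulus, so book the rheometer once to confirm your good batches really match.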